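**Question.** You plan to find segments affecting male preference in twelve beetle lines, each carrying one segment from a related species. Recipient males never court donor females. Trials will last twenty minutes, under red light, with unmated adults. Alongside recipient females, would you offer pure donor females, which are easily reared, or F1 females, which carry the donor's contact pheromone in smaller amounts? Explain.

**Model answer.** The first option judges each line by a stimulus that already evokes a maximal response. Such tests can overlook anything short of a near-total loss. Modest inhibitors of bacterial secretion, for example, leave a feedback reporter unchanged, probably because it responds only to severe blockage.

A segment may similarly be a modest inhibitor of rejection, leaving donor females uncourted and its contribution unnoticed.

I would choose F1 females, subject to a pilot, since masking is only suspected in these beetles. Recipient males should court them occasionally, and donor males should prefer them to recipient females. I would then split each line equally between F1 and recipient females and compare those rates within the line, because carrying a segment might reduce courtship overall.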